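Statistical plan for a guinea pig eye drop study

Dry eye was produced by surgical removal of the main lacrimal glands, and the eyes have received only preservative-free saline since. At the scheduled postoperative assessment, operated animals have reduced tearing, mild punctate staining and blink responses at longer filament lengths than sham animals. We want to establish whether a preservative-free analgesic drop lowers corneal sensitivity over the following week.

The current readings will serve as the baseline. Waiting until day 21 of induction matters when guinea pigs receive continuous 0.2% benzalkonium chloride with scopolamine, because early chemical injury is accompanied by numbness before hypersensitivity appears. These animals were induced surgically, have had no such exposure, and are already hypersensitive.

We will randomize now to drug or vehicle and compare final filament lengths, adjusted for baseline, with the animal as the unit. Movement toward sham values without worsening corneal findings will count as analgesia.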